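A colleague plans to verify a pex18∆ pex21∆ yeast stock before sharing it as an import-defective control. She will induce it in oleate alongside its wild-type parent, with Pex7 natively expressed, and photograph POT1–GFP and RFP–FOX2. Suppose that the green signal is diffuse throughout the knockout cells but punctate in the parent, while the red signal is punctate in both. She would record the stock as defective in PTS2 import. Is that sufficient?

Yes, her plan supports that entry. The time to worry about carrier abundance is when a mutant looks normal and someone wants to conclude that the missing part does not matter. Oleate-induced yeast lacking the Pex13 KPWE motif are such a case: their PTS2 defect is concealed at native Pex7 and becomes pronounced with about tenfold less.

Her knockout would already show diffuse POT1–GFP with its full supply of Pex7. There is no hidden failure left to uncover, and reducing the carrier could not change the verdict. Loss of PTS2 import is also the expected result of removing both of its receptors, Pex18 and Pex21.

The comparisons she has chosen cover what the claim needs. Green puncta in the parent show that the induction and reporter work. Red puncta in the knockout show that it has peroxisomes capable of importing PTS1 cargo.

She should photograph both strains with identical settings, score the stock as PTS2 import-defective at native Pex7, and share it as planned.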